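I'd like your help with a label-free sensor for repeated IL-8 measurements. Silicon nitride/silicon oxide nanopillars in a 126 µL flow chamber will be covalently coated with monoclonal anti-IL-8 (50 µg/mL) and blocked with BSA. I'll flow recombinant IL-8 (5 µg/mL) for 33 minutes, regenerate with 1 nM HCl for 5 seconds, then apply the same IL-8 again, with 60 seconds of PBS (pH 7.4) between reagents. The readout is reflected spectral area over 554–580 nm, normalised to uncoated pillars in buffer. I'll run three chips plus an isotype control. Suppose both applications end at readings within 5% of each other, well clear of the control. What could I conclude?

The 1 nM HCl stands out, because that little acid leaves water essentially neutral. Antibody regeneration usually needs about pH 2–3, or 1–10 mM HCl, at least a million times more. Five seconds of near-pure water and brief PBS rinses will remove little IL-8 from a good monoclonal.

Your first application, roughly 600 nM for 33 minutes, should nearly saturate the antibody. The second will then meet an occupied surface and finish at about the same reading. Because you normalise to uncoated pillars, agreement within 5% is expected even if nothing comes off. Three chips would all behave this way, and the isotype control only addresses specificity.

You could conclude that the sensor specifically detects IL-8 at 5 µg/mL, but not that it is reusable. Try 10 mM glycine-HCl at pH 2–2.5 for 30–60 seconds, allowing for chamber exchange. Then check in PBS that the signal returns to the blocked-antibody baseline and rises by the same amount on reapplication, over several cycles.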